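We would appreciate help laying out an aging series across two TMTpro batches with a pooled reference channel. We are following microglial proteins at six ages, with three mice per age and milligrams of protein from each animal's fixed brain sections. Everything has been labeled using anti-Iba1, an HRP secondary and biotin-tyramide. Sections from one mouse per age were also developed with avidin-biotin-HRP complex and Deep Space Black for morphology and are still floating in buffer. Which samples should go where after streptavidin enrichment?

The customary layout would omit the developed tissue on the assumption that it can no longer bind streptavidin. That leaves two mice per age and, since standard error follows 1/√n, inflates yours by about 22%. Such tissue generally behaves like unstained material after harsh extraction, probably because hot detergent releases avidin from the biotin.

Use all eighteen animals. Sonicate each sample in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and heat for a full hour at 99 °C. Clear the lysates, match inputs, reduce and alkylate. Bring SDS down to 2% for capture, then wash and digest on the beads. Put nine mice, three of them stained, in each batch, with every age represented and channels randomized.

Inspect raw signal totals within batches. After reference normalization, use PCA and a clustered heatmap to see whether stained mice sit with their age mates. Direct evidence is sparse, so also compare stained-to-unstained log ratios with unstained-to-unstained ratios at each age. If a consistent offset exceeds that spread, fit log abundance ~ age + batch + staining, or exclude those samples.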